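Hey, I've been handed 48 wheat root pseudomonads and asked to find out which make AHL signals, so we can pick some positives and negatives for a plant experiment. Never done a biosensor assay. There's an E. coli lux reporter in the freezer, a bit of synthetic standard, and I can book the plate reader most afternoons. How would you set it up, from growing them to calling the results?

I'd test cell-free supernatants against the reporter in 96-well plates. First identify its plasmid, which determines the antibiotic and standard: LuxR reporters favour shorter AHLs, and LasR reporters longer ones.

1. Run a tenfold standard series, roughly 0.1 nM to 10 µM, to check the reporter responds.
2. Grow the isolates at 28°C in LB with 50 mM MOPS, pH 6.5 to 6.8, because alkaline conditions destroy AHL activity. Sample in late exponential and early stationary phase, spin, filter and freeze.
3. On the assay morning, dilute an overnight reporter culture 1:100 and grow to about OD 0.1.
4. Mix 20 µl of supernatant with 180 µl of reporter in white plates with clear bottoms. Include medium blanks, standards and ideally a known producer, spacing out bright wells.
5. Incubate at 30°C and read light and OD at about four hours.
6. Divide light by OD. As a starting cutoff, call positives at threefold above reporter with plain medium, in three independent cultures.
7. Spike apparent negatives with standard to expose inhibition of the reporter.

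Before choosing plant strains, check the negatives with a broader sensor such as Agrobacterium NTL4(pZLR4), or by LC-MS, since root pseudomonads can make AHLs your reporter misses. Choose closely related positives and negatives with similar growth where possible.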